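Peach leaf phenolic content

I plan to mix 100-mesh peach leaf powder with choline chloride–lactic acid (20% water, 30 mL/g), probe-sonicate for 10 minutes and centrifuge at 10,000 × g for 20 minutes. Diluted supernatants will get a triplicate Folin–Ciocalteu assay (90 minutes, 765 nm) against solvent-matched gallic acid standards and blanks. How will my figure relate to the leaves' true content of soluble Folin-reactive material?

Let's start with the blue colour, which reports reduction of the Folin reagent in alkali. Phenolics produce it, as do ascorbate and some other reductants, but all belong within your target of Folin-reactive material. If the leaves contained none, we would see essentially the solvent blank, with little contribution from diluted pigments at 765 nm.

Could the solvent hide signal? Lactic acid consumes carbonate, and concentrated choline can cloud the reagent. Dilution reduces both effects, and matched standards account for modest changes in response, provided the final mixtures are clear and alkaline.

Could ten minutes leave much behind? Our particles have radii of at most about 75 µm. With a rough diffusion coefficient of 10⁻¹¹ m²/s to allow for viscosity and tissue, the characteristic extraction time, r²/(π²D), is about a minute. Diffusion would need to be several times slower to leave a substantial shortfall, while probe sonication also breaks cells and warms and thins the solvent. At 30 mL/g, the solvent capacity is ample.

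We should therefore get a good estimate of soluble Folin-reactive content, probably slightly low because a single extraction leaves a little behind. Report it as milligrams of gallic acid equivalents per gram of dry leaf.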